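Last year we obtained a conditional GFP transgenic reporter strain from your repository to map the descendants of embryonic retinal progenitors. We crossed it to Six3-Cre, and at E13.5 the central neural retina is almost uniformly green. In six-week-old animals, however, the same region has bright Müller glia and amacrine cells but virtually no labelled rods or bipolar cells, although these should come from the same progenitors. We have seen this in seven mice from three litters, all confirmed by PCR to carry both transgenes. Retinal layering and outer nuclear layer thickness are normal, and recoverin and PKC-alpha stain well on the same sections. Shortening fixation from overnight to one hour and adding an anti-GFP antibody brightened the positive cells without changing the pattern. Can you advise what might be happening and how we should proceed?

The likeliest explanation is that the reporter is poorly expressed in mature rods and bipolar cells. Transgene promoters and insertion sites can restrict expression to certain cell types even after successful recombination, though this varies by strain and tissue and needs confirming in yours. Your embryonic labelling shows that Cre worked, and your controls argue against cell loss or fixation problems.

Less likely, these cells arose from progenitors that escaped recombination, although labelled Müller glia, which are also born late, argue against that.

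We suggest the following steps:

- Sort GFP-negative cells from adult central retina, which will be mostly rods, or microdissect the outer nuclear layer. PCR across the stop cassette, using Cre-negative retina as a control. Predominant excision confirms an expression failure. An intact cassette could mean either insufficient Cre or a reporter that resists recombination, so try a second reporter before changing driver.
- Start crossing Six3-Cre to a Rosa26 CAG reporter such as Ai14 or mTmG now. The membrane label in mTmG suits rods, which have little cytoplasm around their nuclei.
- Validate two or three adults with recoverin and PKC-alpha before expanding. Score central retina, since Six3-Cre is patchier peripherally, and check tail DNA for germline recombination.
- If a cell type is still unlabelled, cross that reporter to a germline Cre and examine it at six weeks. Cell types that stay dark cannot be traced with it.

Your positive cells remain informative, but unlabelled cells should not be scored as a separate lineage. Please send us the stock number, images and PCR result so that we can review the strain description.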